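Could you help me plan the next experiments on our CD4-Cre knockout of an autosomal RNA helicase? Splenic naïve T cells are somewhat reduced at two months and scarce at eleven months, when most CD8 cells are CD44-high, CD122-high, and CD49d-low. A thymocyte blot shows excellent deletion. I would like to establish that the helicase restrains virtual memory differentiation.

My first suspicion is that those cells still have the helicase. CD4-Cre misses too few thymocytes for your blot to notice, but as mutants disappear, those few can fill the space and acquire the very markers you stained.

1. Start with the decisive experiment. From young and old mice, sort naïve, CD62L+CD44+, and CD62L−CD44+ cells, and PCR for floxed and deleted alleles. Include CD4 as well as CD8 cells, however normal they look.
2. Where both bands appear, measure the floxed exon by qPCR against an unaffected locus and Cre-negative floxed cells. With r = 2^(−ΔΔCt), between r and min(2r, 1) of the cells carry an intact copy.
3. Obtain absolute counts near 2, 6, and 12 months, and subtract those cells.
4. Study mechanism in young, verified mutant cells, using a 14-day BrdU pulse and 60-day chase to help separate production from persistence.

If the population is undeleted, report mutant loss with compensatory outgrowth, which gives no support to a differentiation claim. If it is fully deleted, your hypothesis stays open, alongside homeostatic expansion of mutants.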